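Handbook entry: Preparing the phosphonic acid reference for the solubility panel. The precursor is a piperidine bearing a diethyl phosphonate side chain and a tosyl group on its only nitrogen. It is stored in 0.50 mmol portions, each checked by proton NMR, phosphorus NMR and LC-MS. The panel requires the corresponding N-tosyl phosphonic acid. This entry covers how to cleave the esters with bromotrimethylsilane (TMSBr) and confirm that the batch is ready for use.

Use TMSBr in dry acetonitrile without additives.

1. Check what the nitrogen will be during the reaction. Ester cleavage releases two equivalents of ethyl bromide, which can alkylate an amine unmasked by Boc loss in the same flask, even at room temperature without base. Such substrates call for 3-mercaptopropyl silica together with triethylamine. Here the only nitrogen is a tertiary sulfonamide, which survives these conditions and is not nucleophilic, so the ordinary procedure applies.

2. Dissolve one portion in about 5 mL of dry acetonitrile under nitrogen in a fume hood. Use dry glassware, because water consumes TMSBr and releases hydrogen bromide.

3. Cool to 0 °C and add 4.0 mmol of TMSBr, about 0.53 mL, dropwise. Cooling moderates the addition, and the eight equivalents help drive both cleavages to completion.

4. Stir at room temperature overnight, then quench an aliquot in aqueous methanol for LC-MS. The diester is 56 mass units heavier than the target, and the monoester is 28 units heavier. If either remains, allow more time, adding more reagent if conversion has stalled.

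5. Evaporate through a cold trap. This removes solvent, ethyl bromide and excess TMSBr, making the next step gentler.

6. Stir the residue in aqueous methanol for an hour. The reaction initially gives silyl esters, which must be hydrolyzed to release the acid.

7. Concentrate and dry the product, using reversed-phase chromatography if it needs further purification. No amine base was added, so there are no ammonium salts to remove.

8. Record both NMR spectra and a final LC-MS trace. Release the batch when the O-ethyl signals are gone, the tosyl signals remain, and the material shows one phosphorus resonance, a clean trace and the expected mass. Together these checks confirm complete cleavage with the sulfonamide intact.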